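If the usual organelle markers look normal, an immunologist will assume that a knockdown was clean. Yet silence Sec22b to interrupt traffic from the endoplasmic reticulum, and endosomes carrying a peptide-trimming enzyme can almost disappear unnoticed, perhaps through misrouting. Since antigen presentation needs that enzyme too, the interrupted traffic may be blamed unfairly.

What carries beyond immunology is that a tool's effects extend past its purpose, often into places that nobody inspects.

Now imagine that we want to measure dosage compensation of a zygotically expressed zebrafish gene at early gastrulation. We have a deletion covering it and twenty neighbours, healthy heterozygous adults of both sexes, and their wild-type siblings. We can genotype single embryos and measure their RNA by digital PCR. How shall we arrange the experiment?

Our deletion is the knockdown, and losing one embryonic copy is its purpose. Where is the uninspected compartment? It could be the egg, built by a mother who lacks a copy of twenty other genes.

In flies, a mother carrying such a deficiency can raise expression of the zygotic gene snail, probably through her eggs, so that incomplete compensation looks perfect. In fish this is only a suspicion, and expression might move either way or stay put.

So set up three matings: carrier father with wild-type mother, the reverse, and two wild-type parents. Compare one-copy embryos from each of the first two with embryos from the third. The gap between those ratios measures the parental effect. Take your compensation estimate from the carrier fathers, because there the mothers match the controls.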